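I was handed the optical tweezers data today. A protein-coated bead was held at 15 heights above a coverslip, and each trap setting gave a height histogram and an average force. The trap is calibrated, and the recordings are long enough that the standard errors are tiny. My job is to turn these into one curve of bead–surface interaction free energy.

I can join values and slopes with a Gaussian process, marginalizing each histogram's offset. Those tiny errors tempt me, but they say nothing about kernel mismatch. If I impose them, the length scale could collapse, and I would mistake wiggles for surface forces.

So I will put two unknown variances on the covariance diagonal, one for histogram energies and one for forces, and sample them with the kernel's length and amplitude. I have no validation for tweezers data, so I will check for multiple modes and lengths far below the trap spacing.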